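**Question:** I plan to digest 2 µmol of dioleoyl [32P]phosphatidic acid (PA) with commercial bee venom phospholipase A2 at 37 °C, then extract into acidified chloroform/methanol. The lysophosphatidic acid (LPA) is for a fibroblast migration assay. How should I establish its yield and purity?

**Best answer:** You're trusting a biological preparation to do exactly one thing. Conditions that make your product can also make relatives of it. In PCR, by a different route, strands of two splice variants can pair up into hybrids that pass for new variants.

Here the extra species would be invisible. Commercial bee venom enzyme can convert some LPA to monoglyceride, probably through contaminating phosphatase. The label enters the water while the monoglyceride stays in your chloroform, so one radioactive spot with no PA left proves neither full yield nor purity.

Run a pilot with a no-enzyme control. Count the input and both phases, re-extracting aqueous LPA into butanol to distinguish it from phosphate. Look for monoglyceride beside a standard on a primuline-stained plate run in hexane/diethyl ether/acetic acid (60:40:1). If it's there, isolate the LPA by preparative TLC. Quantify what you recover by phosphate assay.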